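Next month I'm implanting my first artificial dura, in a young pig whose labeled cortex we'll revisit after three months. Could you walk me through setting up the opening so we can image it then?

Plan around skull growth and regrowing tissue. A young pig's skull remodels relative to the brain and can cover lateral cortex within three months, so put your target in the medial half of the opening. No safe margin is established, and the direction may vary with breed and site.

Check skull thickness and the frontal sinus on CT, then make a craniotomy of about 20 mm, clear of the sagittal sinus. Bevel it for your objective, allowing for bone growth. Wax the bone edges and get complete hemostasis before opening the dura.

Relax the brain with head-up tilt and end-tidal CO2 of 33 to 35 mmHg. Lift the dura and cut an opening of about 12 to 15 mm, sparing the pia. Slide in a wet, sterile, clear silicone disk about 0.1 to 0.2 mm thick, tucked 5 to 10 mm under the edges. Rinse out blood, check that no veins are compressed, and glue it to the dura to prevent migration. Inject through it, spacing the medial sites front to back, then photograph them against the vessels and rim.

Line the hole with a separate polypropylene ring to limit ingrowth, since attached rims make insertion traumatic. For a single revisit, I'd add a rigid cover and close the scalp, which lowers infection risk. A capped chamber suits repeated viewing but needs regular sterile care.

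At reopening, match the vessels. If a site is missing, follow them to the rim and extend the opening before blaming expression. A membrane may form under the disk, so allow time to remove it under the microscope and replace the disk. Rehearse on a cadaver head, bring spare sizes, and agree on analgesia and antibiotics with your vet.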